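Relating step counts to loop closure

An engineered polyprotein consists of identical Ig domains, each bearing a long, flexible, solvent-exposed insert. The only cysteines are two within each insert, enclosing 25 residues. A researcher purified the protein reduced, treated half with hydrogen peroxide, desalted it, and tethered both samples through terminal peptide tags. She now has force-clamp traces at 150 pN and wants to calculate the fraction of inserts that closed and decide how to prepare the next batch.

1. Begin with the chemistry. Peroxide must reach a thiol to oxidize it. Pairs buried in a folded core can remain mostly reduced for days, and those call for 1 mM CuCl₂ alongside 0.3% peroxide overnight. Here the cysteines sit in a flexible insert bathed in solvent, so that obstacle is absent and ordinary peroxide treatment is appropriate.

2. Find the length released. A reduced domain with unfolded contour length L and folded length d gives a step of zL − d, where z is the fractional extension of the chain at the applied force.

3. Close the bond. Force now bypasses 25 residues, each worth roughly 0.4 nm, so the contour length falls by 10 nm. The step becomes z(L − 10 nm) − d, which is shorter by z × 10 nm.

4. Obtain z from the worm-like chain relation, Fp/kT = 1/[4(1 − z)²] − 1/4 + z. With F = 150 pN, kT = 4.1 pN·nm and an assumed persistence length p of 0.4 nm, z is about 0.87. The two kinds of step should therefore differ by nearly 9 nm.

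5. Assign the events. The untreated half locates the full-length peak, and steps about 9 nm below it mark closed inserts. Each insert has just two cysteines, so no third one is there to rearrange the bond.

6. Count them. Every domain unfolds once in a complete pull, so the closed fraction is N(short)/[N(short) + N(full)]. Hold the force long enough for both forms to unfold, since stopping early favors whichever is weaker.

The researcher can report this ratio and make the next batch with peroxide alone. Nothing about the construct calls for copper, with its added risk of side-chain damage. She should also keep TCEP out of the finished sample, because a bond this accessible would be reduced again.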